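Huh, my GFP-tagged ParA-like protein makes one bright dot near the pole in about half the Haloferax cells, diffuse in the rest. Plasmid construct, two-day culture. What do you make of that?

I wouldn't trust that dot yet. A two-day culture is probably stationary, and a plasmid-expressed fusion can accumulate into a single aggregate, with differences in copy number explaining why only half the cells have one. It could be real, though, since some ParA/MinD proteins in Haloferax, notably MinD4, do sit at the poles. In that case, your split might reflect a mixture of rods and discs.

Start with the images you have, and compare total fluorescence and shape between the two groups. Dots confined to the brightest cells suggest aggregation, whereas dots in rods regardless of brightness suggest real localization.

Then dilute into fresh selective medium, grow for 12 to 18 hours to an OD600 of 0.05 to 0.2, and look again. If the promoter is tryptophan-inducible, try 0, 0.1 and 0.5 mM, with GFP alone as a control. Use a tryptophan-free starter (the strain needs trpA), because if your fusion is stable and self-assembles, even mild continuous induction may leave aggregates that outlast regrowth. Uninduced stationary cells can have several dim spots that clear with growth, so score spot number and brightness too. Take a frame every 30 seconds for 15 minutes on a warm pad. Foci that form afresh at low expression and hold a consistent position, oscillate or duplicate are encouraging. An aggregate tends to be very bright and inert, and passes to just one daughter in longer movies.

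If it remains unclear, move the tag to the other end and check that the fusion rescues any deletion phenotype. Losing the dot in an equally expressed ATP-binding mutant would further support a real structure.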